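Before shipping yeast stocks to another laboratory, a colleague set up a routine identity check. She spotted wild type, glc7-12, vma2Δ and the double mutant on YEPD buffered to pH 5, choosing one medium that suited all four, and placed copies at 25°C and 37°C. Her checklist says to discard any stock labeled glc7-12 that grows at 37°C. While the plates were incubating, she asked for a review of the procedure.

The discard rule would probably throw away a correct stock. YEPD buffered to pH 5 suppresses glc7-12, so expect that single mutant to grow clearly at 37°C, though perhaps with smaller colonies than wild type. The strain that should grow very poorly is the double mutant. The same pattern holds for rsp5-1, although it affects a ubiquitin ligase and glc7-12 affects a phosphatase. She should revise the check as follows.

1. Spot wild type and glc7-12 on unbuffered YEPD and on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate, at both temperatures. Mutant growth at 37°C only on buffered plates indicates suppression. Growth on both calls for checking the stock and incubator.

2. Compare all four genotypes on the same pH 5 plates, using independent spores isolated at 25°C. At 25°C, the double should resemble vma2Δ. Confirm that both vma strains grow poorly at pH 7.5.

3. Express growth relative to wild type on that plate, and multiply the two single-mutant values. This gives the expectation without an interaction. The double should fall well below it at 37°C, a difference that is visible only because both parents grow.

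4. Test separately any function the recipients depend on, since growth does not show that the phosphatase is fully restored. For Pma1 trafficking, shift the double and vma2Δ in parallel to 37°C for two hours in pH 5 medium. Expect the double to lose Pma1 ubiquitination and have more Pma1 at its surface. Use FM 4-64 uptake to exclude a general endocytosis block.

The shipping note should specify medium as well as temperature. Evidence for suppression is qualitative and limited to two alleles, so the first step decides for her background. She should not attribute it to acidity without varying pH at matched salt concentration.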